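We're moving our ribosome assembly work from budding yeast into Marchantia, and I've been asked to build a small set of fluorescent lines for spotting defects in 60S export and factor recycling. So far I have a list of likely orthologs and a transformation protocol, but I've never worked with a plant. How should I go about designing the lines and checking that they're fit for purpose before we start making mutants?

I'd start with six reporters: uL23 (Rpl25) for 60S export, uS5 (Rps2) as a 40S control, and NMD3, eIF6 (Tif6), MRT4 and NOG1 for recycling. The factors will probably be more sensitive, since mature ribosomes dominate the ribosomal protein signal. Confirm orthologs with a quick tree, particularly MRT4 against its relative uL10, and check expression in MarpolBase.

NOG1 stands in for Rlp24, assuming it leaves after Rlp24 as in yeast. Tagged Arabidopsis Rlp24 (RPL24C) is already strongly cytoplasmic and dims there when release is blocked, so it can mislead. Marchantia may differ, so check that any reporter you'll score for cytoplasmic gain starts nearly absent from the cytoplasm.

Tag NOG1 at its N terminus and otherwise copy the tag positions that work in yeast, using mCitrine or mVenus and a flexible linker. Targeted integration is inefficient, so add a genomic copy with 3 to 5 kb of upstream sequence, using pMpGWB or OpenPlant vectors. MpEF1α is the fallback promoter for dim lines, though excess free factor can hide a shift. Include a red fibrillarin nucleolar marker, and reserve one selection marker for mutagenesis.

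Transform Tak-1 thalli for a uniform background, or sporelings if numbers matter more. Primary transformants can be chimeric, so establish 10 to 15 lines per construct from gemmae, the clonal propagules that each arise from one cell. Keep two or three with moderate, even signal. Image gemmae after one to three days' growth, at a consistent distance from the notch, with untagged plants to check chlorophyll bleed-through.

A good line grows normally, gives a full-length band with little free fluorophore, and sediments correctly: ribosomal proteins in polysomes and factors around 60S. Above all, it must respond to a known block. Leptomycin B should trap NMD3 in the nucleus (try 0.1 to 1 µM for a few hours). An estradiol-inducible dominant-negative Drg1 ortholog is my best bet for shifting NOG1, eIF6 and MRT4 into the cytoplasm. Confirm retention in cytosolic 60S fractions. The strongest test of function is knocking out the endogenous gene beneath a guide-resistant fusion, so build in silent changes now.

The plant is haploid, so plan inducible artificial microRNAs or conditional deletions for essential genes. Back up each line early as gemmae on agar at 4°C, where they keep for months.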